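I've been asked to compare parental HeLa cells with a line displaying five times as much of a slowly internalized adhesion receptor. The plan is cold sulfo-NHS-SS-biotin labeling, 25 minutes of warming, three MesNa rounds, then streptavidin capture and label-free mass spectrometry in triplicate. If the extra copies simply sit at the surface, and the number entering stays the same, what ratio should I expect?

On paper, one. But the samples differ in the very material I'm supposed to discard. A cleanup that leaves a fixed percentage leaves more wherever there was more, so a difference in the discarded pool can show through in the retained one.

Say the parental cells display 100 copies, the others 500, and both take in two. If 2% of surface biotin outlasts MesNa, I'll recover about four and twelve. I would report three times as much entry when nothing had changed. At a 0.1% residual, the ratio would be only about 1.2.

Other labs land anywhere from under 0.1% to about 2%, so I can't predict how much surface receptor will be mistaken for cargo. I'll measure uptake, the surface pool and a never-warmed, stripped control in each line. If the leftovers matter, I'll cap them on intact cells with 25–50 µg/mL free streptavidin for 30 minutes on ice, checking that the control falls to unlabeled levels without loss of internal staining. I'll wash five times before lysis. Each line gets its own identically processed control, subtracted peptide by peptide before I take the ratio.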